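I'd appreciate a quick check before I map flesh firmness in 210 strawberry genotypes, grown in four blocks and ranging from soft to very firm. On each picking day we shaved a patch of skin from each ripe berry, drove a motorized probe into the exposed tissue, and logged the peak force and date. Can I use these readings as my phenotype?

Yes, go ahead. Separate hand scores for skin and flesh take priority when the alternative is non-destructive compression, which can lose genetic signal, possibly by blending the tissues with size and turgor. Your probe penetrates peeled flesh, so it directly measures the tissue you want, and destructive penetrometers can detect firmness loci. You need no scoring panel. Fit force with genotype fixed and picking date and block random, check heritability as usual, and scan the adjusted means, weighting by replication and accounting for relatedness.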